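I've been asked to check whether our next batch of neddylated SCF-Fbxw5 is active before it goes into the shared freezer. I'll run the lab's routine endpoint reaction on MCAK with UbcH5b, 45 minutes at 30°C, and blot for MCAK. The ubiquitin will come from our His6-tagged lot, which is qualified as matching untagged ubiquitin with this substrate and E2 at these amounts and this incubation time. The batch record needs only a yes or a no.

Does the ubiquitin need changing? His6-ubiquitin can make MCAK look like a poor substrate, although this ligase modifies it much faster with the untagged form. If I were ranking substrates, or rejecting one over a faint signal from an unchecked stock, I'd use untagged.

But this particular lot already matches untagged ubiquitin in exactly the reaction I'm running, and I'm claiming nothing about rates. I'll use it as planned, put a no-ligase lane alongside, and pass the batch if it gives a clear ligase-dependent ladder.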